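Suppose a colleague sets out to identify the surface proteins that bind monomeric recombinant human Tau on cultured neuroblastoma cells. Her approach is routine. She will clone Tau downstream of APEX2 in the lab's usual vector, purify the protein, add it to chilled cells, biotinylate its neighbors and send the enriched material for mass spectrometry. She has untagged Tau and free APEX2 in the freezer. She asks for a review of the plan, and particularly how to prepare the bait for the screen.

The construct is the part to change. Her vector puts APEX2 on Tau's N-terminus, which can abolish binding to SH-SY5Y neuroblastoma cells and is a risk on other lines. That end looks harmless because it is far in sequence from the heparin-binding repeats. Yet she could carry out every later step perfectly and find no receptors on cells that bind Tau well.

The reason is unsettled. The enzyme might cover a membrane-binding region or change Tau's conformation, or a faulty preparation might be responsible. Whichever it is, I recommend these steps.

1. Fuse APEX2 to Tau's C-terminus. This version binds SH-SY5Y cells efficiently and dose-dependently.
2. Set up equal wells of the cells intended for the screen. Give them fusion, untagged Tau or free APEX2 at matched doses around 200 nM, and leave one set untreated.
3. Incubate for 30 minutes at 4 °C.
4. Wash cold to remove unbound protein, and collect the cells.
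5. Blot the retained protein beside the input proteins and the untreated cells, using detection that covers both Tau and the free enzyme.

The comparison with untagged Tau matters most, because it separates a failed bait from cells that bind little Tau. If much less fusion is retained, she should check its integrity, then move or shrink the tag and repeat the test. If neither form of Tau is retained, she should try the assay on cells known to bind it before deciding that hers lack binding sites.

Even a fusion that passes may not keep Tau's exact affinity or every partner. Still, recloning and a blot cost far less than an empty screen. She should build the C-terminal fusion and book the mass spectrometer once it binds like untagged Tau and above free APEX2.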